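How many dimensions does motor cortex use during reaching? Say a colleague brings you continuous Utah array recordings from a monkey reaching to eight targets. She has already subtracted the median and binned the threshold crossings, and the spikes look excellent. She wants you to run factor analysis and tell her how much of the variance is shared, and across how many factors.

Your factors will inherit any error in the count correlations. Background that escapes the median can trip electrodes 400 μm apart together, creating normal-looking events and false shared variance. So whiten the filtered, referenced voltage first. Multiply it by E(Λ + εI)^(−1/2)Eᵀ, where EΛEᵀ is its channel covariance and ε is a small stabilizer. Flag whitened events beyond three sigma, refit the original covariance without them, and whiten afresh. Then redetect, starting at minus six background sigmas. Evidence for this is sparse, so confirm that excess submillisecond coincidences disappear and rates hold before fitting factors.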